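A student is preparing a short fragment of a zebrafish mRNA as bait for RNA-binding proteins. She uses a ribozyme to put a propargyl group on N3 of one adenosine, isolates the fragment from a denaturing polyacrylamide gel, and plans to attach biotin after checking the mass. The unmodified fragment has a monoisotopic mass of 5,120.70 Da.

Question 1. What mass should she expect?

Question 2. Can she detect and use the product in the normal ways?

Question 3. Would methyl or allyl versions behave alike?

Answer 1. She should expect 5,148.73 Da, a gain of 28.03. Adding 38.02 describes only the crude product. During gel purification, water opens the alkylated ring to a formamide (+56.03), which then loses its formyl group. This pathway is inferred, so she should measure crude material too.

Answer 2. The resulting aminoimidazole still clicks with biotin azide. It appears to absorb weakly at 260 nm, so in digests she should extract m/z 296.13.

Answer 3. They convert only partly, so she should allow for intact, hydrated and deformylated forms together.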